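When you enrich phages in a membrane-bottom plate resting on a sample, the cover on the wells can decide whether you recover anything. With lambda on E. coli, incubated overnight at 37 °C, 0.5% soft-agar wells yield phage under adhesive PCR film but none under a loose hard lid. Broth wells yield phage either way, but titres are higher under film. With soft agar, a loose lid can therefore make a sample that contains phage look negative.

Loosely lidded wells can also look emptier after incubation, even without bacteria. One possible explanation for the better yield is that film keeps liquid in, by limiting evaporation or drainage into the reservoir. Another is that film restricts gas exchange and so changes host growth and phage production, with shrinkage only a side effect.

Seal the wells, and check the cover with your own host and incubation conditions:

1. Remove a filter plate's underdrain. Load both halves with replicate wells of host in broth, host in 0.5% agar, and host-free medium.
2. Seal one half with Microseal B adhesive PCR film and leave the other under a loose lid.
3. Rest the membranes on a reservoir containing a known phage for that host at 10^6 PFU/mL, and incubate.
4. Compare broth volumes with what you loaded. Mix agar wells with phage buffer, then filter and titre all wells separately.

Diffusion alone can bring wells to the reservoir's titre, so look for host wells that exceed host-free wells. Higher titres under film mean you should seal, whichever explanation is right. Equal or better enrichment under the lid, allowing for lost volume, supports a lid for that phage, host, medium and incubation. If sealed host-free wells contain no phage, look at membrane contact, phage passage or phage survival.

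Sealed plates also yield phages from environmental samples over 68 hours at 20 °C and 100 rpm, on diverse Gram-negative and Gram-positive hosts, including aerobes. Sealing is thus workable well beyond lambda, but don't assume that its advantage over a lid carries over to other hosts or to cooler or humidified incubation. Check first if you plan to use breathable film, omit shaking altogether or grow a particularly oxygen-demanding host.

If a loosely lidded run has already given you a confirmed phage and you only need an isolate, that result stands. Reduced yield casts doubt only on negatives and titres.

Use adhesive film by default unless your own check supports a lid, and repeat a loosely lidded negative under film before giving up on that sample.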